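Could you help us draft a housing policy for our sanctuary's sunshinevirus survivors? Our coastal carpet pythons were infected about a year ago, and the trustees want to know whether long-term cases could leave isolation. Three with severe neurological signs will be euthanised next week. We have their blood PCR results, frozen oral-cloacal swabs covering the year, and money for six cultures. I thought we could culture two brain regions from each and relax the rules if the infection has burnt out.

Negative brain cultures could persuade you to release snakes that are still infectious. In long-standing infection, brain tends to yield nothing despite its lesions, while shedding can continue for months.

1. Swab each snake several more times into buffered saline, then rank new and archived swabs by qPCR.
2. Use three cultures for each animal's strongest swab, one per snake. Have the fluid vortexed, clarified and filtered at 0.45 µm, with antibacterial and antifungal agents in the medium.
3. Use the other three for each animal's pooled, homogenised and clarified liver and kidney. Examine brain by histology, and freeze spare material.
4. Have the laboratory passage on viper heart cells about weekly, check for syncytia and confirm by supernatant qPCR, alongside uninfected controls. If both specimens fail, try another strong swab.

Report collection dates to the trustees, because a positive swab proves infectious shedding only at that time. Evidence on recovery is limited, and negative cultures cannot establish clearance. Keep PCR-positive survivors isolated and continue testing them.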